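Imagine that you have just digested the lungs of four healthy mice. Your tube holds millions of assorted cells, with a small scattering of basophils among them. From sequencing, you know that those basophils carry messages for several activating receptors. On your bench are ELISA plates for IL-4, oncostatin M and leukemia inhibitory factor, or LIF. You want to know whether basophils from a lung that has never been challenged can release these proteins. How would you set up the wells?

The usual move is to borrow a stimulus that works on other basophils, such as Ba13 against CD200R3, and the trouble is that it may do nothing here. At one microgram per milliliter, expect all three readings to resemble your controls. You might conclude that the cells are too rare or need priming. But finding a receptor's transcript never guaranteed that an antibody would trigger it.

So plate a million cells per well and add MAR-1, against FcεRIα, also at one microgram per milliliter. Put untreated and isotype wells beside them. Those same unprimed cultures should now release all three proteins. Collect at three hours, because after a full day the background has climbed and LIF no longer stands above it.

We don't know why Ba13 falls short, and other labs' results are mixed. Try the two side by side, looking for IL-4 above isotype, and don't extend this warning to blood or marrow. Finally, remember that this is a mixture, so proving that basophils are the source means removing or purifying them.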